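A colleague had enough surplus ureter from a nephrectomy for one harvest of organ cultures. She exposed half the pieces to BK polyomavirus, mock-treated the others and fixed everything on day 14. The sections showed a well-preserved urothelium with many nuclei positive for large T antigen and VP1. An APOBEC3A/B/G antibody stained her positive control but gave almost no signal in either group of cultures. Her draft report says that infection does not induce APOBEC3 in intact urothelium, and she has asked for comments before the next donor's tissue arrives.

The staining appears sound, but the tissue was probably fixed about a week too soon. In quiescent, differentiated urothelium, detectable APOBEC3 accompanies the late stage of infection, when damaged cells are isolated and pushed out through the apical surface. Large T antigen and VP1 can be widespread well before then. Her slides establish infection, but they leave the question of induction open.

She should repeat the work as follows.

1. Fix the next donor's infected and mock pieces at about day 21. This is the change that matters most. Include day 14 again only if there is spare tissue. Shedding is no reason to stop sooner, because infected cells are still plentiful at three weeks.
2. Establish the stage before judging APOBEC3. The sections should show nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact epithelium.
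3. Cut several levels from each block, since a single section can miss the foci, and co-label APOBEC3 with VP1 or large T antigen.
4. Compare three groups separately with mock tissue: infected cells, their antigen-negative neighbours and distant cells. Most of the signal is expected in the neighbours of extruding cells.
5. Add an APOBEC3A-specific antibody and keep the positive control. Signal with only the A/B/G antibody would suggest APOBEC3B without proving it.

If she again finds viral proteins with neither extrusion nor APOBEC3, she should culture the following donor's tissue for longer, provided the mocks remain healthy. If little epithelium survives, she should shorten the culture. These checks matter because the evidence for day 21 is limited and qualitative, and donor, dose or strain may shift the timing.

For now, her report should say that APOBEC3 was not detected on day 14. A persuasive negative needs late-stage foci as well as a working stain.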